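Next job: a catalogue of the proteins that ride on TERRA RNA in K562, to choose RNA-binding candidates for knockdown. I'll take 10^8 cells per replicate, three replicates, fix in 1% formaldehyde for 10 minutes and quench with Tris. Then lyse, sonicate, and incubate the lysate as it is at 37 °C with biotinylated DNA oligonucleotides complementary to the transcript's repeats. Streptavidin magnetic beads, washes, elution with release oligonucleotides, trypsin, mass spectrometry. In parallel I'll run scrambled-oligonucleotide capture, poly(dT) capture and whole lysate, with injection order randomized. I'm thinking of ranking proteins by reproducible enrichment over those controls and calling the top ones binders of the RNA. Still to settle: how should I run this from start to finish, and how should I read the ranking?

Your probes recognize a sequence that TERRA shares with telomeric DNA. Ordinary genomic sites, such as the c-Myc gene, matter little because they lack long matching repeats and stay duplex at 37 °C. Telomeres, however, end in single-stranded TTAGGG overhangs that can hybridize without denaturation.

Roughly, K562 has 130 chromosome ends with overhangs around 100 nucleotides long, giving 20 fmol of ends per replicate. TERRA, at perhaps tens to hundreds of copies per cell, gives 5 to 50 fmol. Even allowing for shielding by POT1, these pools are comparable, and picomoles of probe will sample both. Each captured end brings hundreds of base pairs of crosslinked chromatin, which release oligonucleotides will also elute. None of your controls captures telomeres, so TRF1, TRF2, RAP1 and POT1 could rank highly without touching RNA.

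As planned, the ranking will mix TERRA partners with telomeric chromatin proteins. Keep your fixation and sonication, then digest with RNase-free DNase in a compatible buffer with RNase inhibitor, and stop with EDTA before adding probes. Split the lysate, treating half with RNase A and T1 before capture, and scale up if possible. Capture, wash and release both identically alongside your existing controls. Before mass spectrometry, check TERRA recovery and residual telomeric DNA by dot blot with and without RNase. Prioritize proteins that beat the controls, survive DNase and disappear with RNase. Call them TERRA-associated, since formaldehyde also captures indirect partners, and confirm direct binding by UV crosslinking.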